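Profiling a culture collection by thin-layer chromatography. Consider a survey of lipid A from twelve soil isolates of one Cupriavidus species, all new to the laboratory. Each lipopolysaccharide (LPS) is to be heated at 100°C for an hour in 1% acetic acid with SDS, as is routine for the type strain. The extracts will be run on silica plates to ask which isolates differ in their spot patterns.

A faint lane might simply mean uncleaved LPS. Within at least one Burkholderia species, this treatment cleaves some strains and fails on another, owing, I suspect, to differences in the core polysaccharide. First compare equal treated and untreated loads by silver-stained SDS-PAGE. Where intact LPS persists, try acid and SDS at 2% each, then 4%, sampling hourly over four hours at 100°C. After escalating, compare mass spectra with an independent preparation cleaved in 1 M acetic acid, and check the type strain for damage under the stronger conditions. Prepare each isolate for chromatography by its gentlest effective treatment.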